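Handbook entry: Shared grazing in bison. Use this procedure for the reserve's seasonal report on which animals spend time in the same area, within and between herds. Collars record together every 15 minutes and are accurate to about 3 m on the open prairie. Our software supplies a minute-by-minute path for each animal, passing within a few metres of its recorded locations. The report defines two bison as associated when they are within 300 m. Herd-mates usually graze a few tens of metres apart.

Separately fitted paths uncover rare meetings, but when the distance criterion is close to the location error, they can erase more contacts between companions than they add, even if one close minute qualifies a window. Here the criterion is a hundred times the error. A shift of a few metres cannot put neighbouring herd-mates 300 m apart, so use the paths as supplied.

1. Compute separations at matching minutes, because association requires being present at the same time.
2. Mark each 15-minute window containing a separation of 300 m or less. Counting windows keeps the result on the collars' original time scale.
3. Divide marked windows by the days both collars worked, so that collar failures do not look like avoidance.
4. Report these rates within and between herds, since brief passes matter most for animals that seldom associate. Only borderline observations near 300 m could drop out through smoothing.
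5. Rerun at 150 and 450 m, because the definition of association is a biological judgement.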